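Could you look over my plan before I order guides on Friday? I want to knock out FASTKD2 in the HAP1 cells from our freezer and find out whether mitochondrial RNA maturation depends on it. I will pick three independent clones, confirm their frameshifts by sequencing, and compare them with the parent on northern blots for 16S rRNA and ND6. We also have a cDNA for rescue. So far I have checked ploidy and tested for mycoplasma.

Hold the order until you know that your cells make FASTKD2. Wild-type HAP1 can lack both its mRNA and its protein, although laboratories disagree and your stock may express it. Disrupting a silent gene would make it look dispensable, and your three clones and their rescues would all share that background.

1. Test the parent for FASTK and FASTKD1 through FASTKD5 by RT-PCR and immunoblot. Run expressing cells alongside, using 143B for FASTKD2, so that you can recognize a failed assay.
2. Blot enriched mitochondria as well as whole-cell lysate, with a mitochondrial loading control.
3. If FASTKD2 appears only in 143B, do the knockout there, or compare HAP1 carrying your cDNA with HAP1 carrying empty vector. Warn your colleagues that deleting any relative in this stock would leave two members missing.
4. After editing, blot the family again, along with the processing factors MRPP1 and ELAC2. Losing one protein can lower or raise others, so check that rescue reverses any shifts.

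If all six are expressed and only FASTKD2 changes, interpret your northerns as planned. Measure mitochondrial translation before claiming that an RNA defect reduces protein synthesis.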